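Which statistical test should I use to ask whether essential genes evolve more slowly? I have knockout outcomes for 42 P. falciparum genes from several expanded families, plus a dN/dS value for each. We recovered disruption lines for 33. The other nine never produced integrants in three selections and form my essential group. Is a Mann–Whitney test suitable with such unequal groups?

Move those nine into a group called "Undetermined (no integrants recovered)" before running any test. You do not yet have an essential group.

Construct and locus problems persist across selections and may defeat around a sixth of dispensable targets. Among 42 genes, that would be about seven failures with no essential genes at all. The fraction rests on limited evidence, so estimate yours from known dispensable targets. Still, your comparison could mostly be measuring which loci are hard to modify.

Check the nine for verified knockouts, keeping transposon predictions apart from your labels. Test the rest by conditional excision, confirming the deletion by PCR and protein loss where detectable, and follow growth against mock-treated controls for about four cycles. Genes whose verified loss stops proliferation enter the essential group. Those that keep proliferating are dispensable for asexual growth in vitro.

Exclude unresolved genes and state how many there are. Mann–Whitney tolerates unequal groups, but you may have too few confirmed essential genes to compare.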